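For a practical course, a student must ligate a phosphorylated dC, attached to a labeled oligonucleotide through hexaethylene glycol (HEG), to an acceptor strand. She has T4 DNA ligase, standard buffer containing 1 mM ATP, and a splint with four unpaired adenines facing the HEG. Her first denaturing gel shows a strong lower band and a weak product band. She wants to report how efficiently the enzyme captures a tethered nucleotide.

Reporting this gel as it stands would blame the enzyme for a low yield that the splint and buffer probably caused.

Question 1. How many unpaired bases should face the tether?

Two is best. Multiply the extended phosphate-to-phosphate length of HEG, 24.5 Å, by 0.79 to get a typical span of about 19 Å. For n stacked bases, set m = n + 1 and calculate d = √[(3.3m)² + (20 sin(17.3° × m))²] in ångströms. Two bases give 18.6 Å, whereas her four give about 26 Å, which exceeds even the stretched tether. The calculation is a guide rather than a cutoff, and removing the spacer altogether also works poorly.

Question 2. Which base should she choose, and why?

She should choose thymidine. Adenines look attractive because they stack like a helix, but an overlong spacer has to loop out, and stacking resists that. Expect thymidines to give severalfold more product at four bases and around forty times more at six. This account is inferred from yields and geometry, and she can check the effect by running her old splint beside one with two thymidines.

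Question 3. How should she run and interpret the new reaction?

She should combine 3.3 µM substrate, 4 µM ligase and 1.25 equivalents each of splint and acceptor at 20°C. ATP must be 33 µM or less, because her standard buffer can strand the adenylated intermediate. She should sample over six hours and quantify substrate, product and adenylate on a denaturing gel, where adenylate runs about one nucleotide above substrate. Accumulating adenylate calls for less ATP, a pairing check or more time. Mostly unreacted substrate points back to the spacer. A mismatched splint should usually give about a hundredfold less product.

Her report should cover dC only. Each base needs its own calibration, since dA and dT can be much slower and tethered dT can also ligate opposite G.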